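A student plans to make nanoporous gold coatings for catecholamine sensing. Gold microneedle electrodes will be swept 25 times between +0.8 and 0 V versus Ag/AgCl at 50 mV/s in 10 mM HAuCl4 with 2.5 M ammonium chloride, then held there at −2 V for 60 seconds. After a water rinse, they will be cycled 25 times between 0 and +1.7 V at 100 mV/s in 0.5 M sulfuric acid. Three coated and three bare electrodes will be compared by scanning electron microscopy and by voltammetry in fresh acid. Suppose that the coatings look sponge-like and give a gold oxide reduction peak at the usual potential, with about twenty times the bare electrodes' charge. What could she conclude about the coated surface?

Consider what a gold atom in this coating goes through. It starts as a chloride complex and is reduced onto the needle. At −2 V, deposition continues amid vigorous hydrogen evolution, which opens up the porous structure, while the negative surface sheds adsorbed chloride. Once the potential is released, chloride from the bath can adsorb again, and some will survive the rinse.

Could enough remain to make this something other than a gold surface? It would have to block a substantial share of the sites after the acid treatment. Yet dissolved salt diffuses out of micrometre-scale pores in seconds, and our atom then spends about fourteen minutes being oxidised and reduced 25 times in a large excess of sulfuric acid. Oxide formation displaces adsorbed chloride, and any that leaves as a gold complex takes only a little metal with it. The measurement then uses fresh acid. Heavy contamination would distort oxide formation and suppress its reduction, which fits poorly with a large peak at the usual potential. Traces may remain, but they are unlikely to affect the comparison.

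She can therefore conclude that she has made a porous gold coating with roughly twenty times the electrochemically accessible area of the bare needles, given the same potential limits, scan rate and immersion depth. The microscopy and oxide charge support each other. That figure describes surface area, so the gain in catecholamine signal needs its own calibration and may be smaller, because diffusing analyte is largely consumed near the outer surface.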